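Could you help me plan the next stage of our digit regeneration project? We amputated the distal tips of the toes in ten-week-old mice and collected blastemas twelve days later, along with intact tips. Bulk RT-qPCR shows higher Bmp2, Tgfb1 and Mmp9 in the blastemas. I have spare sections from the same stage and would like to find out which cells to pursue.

Bulk measurements pool RNA from every cell in the piece, so a rise can reflect either more expression per cell or a different mixture of cells. In adult newts, that mixture includes nucleated erythrocytes, which carry growth factor and metalloprotease transcripts and crowd into blastema vessels. Findings on this differ between labs, so check it directly if you ever work on such an animal.

Your samples come from adult mice, whose mature red cells have no nuclei. That mechanism does not apply, and you can proceed with the usual candidates without purifying erythrocytes.

1. Confirm that your reference genes are stable between blastemas and intact tips, and treat each mouse as the biological replicate.

2. Run in situ hybridization for the three targets on day-twelve and intact sections, with negative control probes.

3. Pair the probes with markers for mesenchyme, epidermis, endothelium and leukocytes. Include an osteoclast marker for Mmp9.

4. Compare both the number of positive cells and the signal per cell.

Then pursue whichever population accounts for the increase.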